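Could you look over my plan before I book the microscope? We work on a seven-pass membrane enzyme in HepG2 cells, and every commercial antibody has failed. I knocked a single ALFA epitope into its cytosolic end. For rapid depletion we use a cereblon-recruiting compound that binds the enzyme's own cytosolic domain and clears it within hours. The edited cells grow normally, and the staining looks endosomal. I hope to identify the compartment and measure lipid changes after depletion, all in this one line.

Your one-line plan is sound. Location and depletion need separate lines when removal depends on a fused degron, because that added domain can detain a membrane protein upstream of its destination while the culture looks fine. Your compound grips a domain the enzyme already has. The only addition is an epitope of about 2 kDa, which is the kind of tag I would choose for imaging anyway.

1. Fix untreated cells and co-stain ALFA with EEA1, LAMP1, GM130 and calnexin in separate wells. Use unedited cells to establish background.
2. Outline each compartment from its marker, and express the corrected ALFA intensity inside it as a proportion of that cell's total. Sample different cell-cycle stages and independent cultures.
3. Titrate the compound and blot a time course. Choose the lowest dose and shortest treatment that clear the enzyme.
4. Collect lipids after treatment with compound, vehicle or an analog that cannot recruit cereblon. Confirm the main changes with an independent knockdown.

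You can book the microscope with the cells you have.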